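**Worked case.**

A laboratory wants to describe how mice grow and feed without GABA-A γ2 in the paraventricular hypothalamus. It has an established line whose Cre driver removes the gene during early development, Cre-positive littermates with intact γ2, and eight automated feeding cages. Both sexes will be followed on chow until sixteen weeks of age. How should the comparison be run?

These cells will go without a normal brake for months. Wherever a strain lasts that long, the cells may fail, and their absence may be read as altered function. Deleting γ2 in adults does this: neurons that look simply disinhibited at four weeks can die by eight to twelve, probably from excessive excitation.

The outcome depends on when the gene is lost, however. Developmental deletion spares these neurons, probably because they compensate, and that is the deletion this line carries. The standard littermate comparison is appropriate.

Weigh the mice weekly, acclimatise them to the feeding cages, and record several complete days, balancing genotypes across runs. Compare within each sex, expecting the knockouts to be lighter, and report the differences as consequences of developmental γ2 loss.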